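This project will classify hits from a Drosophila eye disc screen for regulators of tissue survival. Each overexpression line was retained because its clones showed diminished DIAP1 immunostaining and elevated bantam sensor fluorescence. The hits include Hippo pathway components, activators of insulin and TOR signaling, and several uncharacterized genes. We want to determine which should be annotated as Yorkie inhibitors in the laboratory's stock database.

Rationale. The screening markers will not determine annotation for TOR activators or unknown genes. In wing discs, hyperactive TOR reduces both without a detectable reduction in Yorkie activity, possibly through a response favoring apoptosis. The evidence is limited and may not transfer to the eye, so we will test it there. The markers remain acceptable for direct Hippo pathway manipulations.

Primary analysis. We will measure fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer in clones and position-matched control tissue. A reporter will count only if Yorkie knockdown lowers it in that region. An unrelated reporter will control for general loss of expression. DIAP1 protein will be measured alongside diap1 transcription.

Supporting measurements. Localization and S168 phosphorylation will never override transcription. TOR inhibition can shift both toward apparent activation while Yorkie binding and output decrease, although that nuclear accumulation is a wing pouch feature and is not expected in the eye.

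Discordant lines. We will assess enhancer occupancy by chromatin immunoprecipitation after broad transgene expression, against IgG, unrelated-locus and Yorkie-knockdown controls. A pilot will start from the wing requirement of 150–200 discs per genotype, anticipating only two- to threefold normal enrichment at diap1.

Cell death. TOR-activating lines will be stained for active caspase even when tissue size is normal. We will test for concealed growth by adding back DIAP1 or bantam at levels that produce no overgrowth by themselves.

Decision rule. Lines that lower validated reporters while sparing the unrelated control will be annotated as Yorkie inhibitors, with greater confidence if occupancy also drops. Those with stable reporters will be entered as reducing DIAP1 protein and bantam activity without detectable Yorkie inhibition. Untested lines will remain unassigned.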